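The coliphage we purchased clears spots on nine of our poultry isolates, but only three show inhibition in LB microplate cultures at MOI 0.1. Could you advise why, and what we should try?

Most likely the phage only replicates well on those three isolates. A concentrated spot can clear a lawn through lysis from without, abortive infection, or bacteriocins carried over in the lysate, so spot tests usually overestimate host range. Alternatively, it may infect the other six too slowly to keep up at MOI 0.1, adsorb poorly in LB, or be overtaken by resistant cells.

The quickest way to tell is to spot 5 to 10 µL of tenfold dilutions, down to 10^-8, on all nine isolates and the supplier's host. Clearing that fades without giving individual plaques suggests nonproductive killing. Plaques confirm replication, and dividing each titre by that on the supplier's host gives the efficiency of plating. Values below about 0.001 would readily explain your broth results.

For isolates that give plaques, repeat the microplate assay at MOIs of 0.1, 1 and 10, starting with about 10^6 CFU/mL of log phase cells. Try LB with and without 5 mM each of calcium chloride and magnesium sulfate, which often help adsorption. Read every 10 to 15 minutes alongside untreated controls, since an overnight endpoint can miss lysis followed by regrowth. Run and score a full 24 hours in case lysis starts after the controls plateau.

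If plating efficiency is low, pick a plaque and passage it on that isolate a few times, which often overcomes restriction. Isolates that never give plaques will probably need a different phage, and poultry litter is a good source.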